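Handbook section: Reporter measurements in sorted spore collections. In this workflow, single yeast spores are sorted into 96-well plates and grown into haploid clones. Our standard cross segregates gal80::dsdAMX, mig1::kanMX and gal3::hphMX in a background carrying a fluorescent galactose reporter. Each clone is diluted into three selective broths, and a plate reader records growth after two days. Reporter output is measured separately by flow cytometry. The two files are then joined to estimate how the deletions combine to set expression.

1. Determine the GAL80 allele of every clone by PCR, using the stock that goes to the cytometer. D-serine calls can be much less reliable than antibiotic calls, and growth in broth still depends on nitrogen source and uptake. Include growers and nongrowers, since either may be misclassified.
2. Pair a flanking primer with one inside dsdAMX and one inside GAL80, giving distinct product sizes. A failed reaction then cannot pass for an allele. Run both parents and a water control.
3. Repeat empty lanes. Restreak clones with two bands and check ploidy, because they may be mixed or diploid.
4. Test the antibiotic loci in about 30 varied clones, and in all clones if an error is confirmed. A clean sample only bounds the rate below roughly 10%.
5. Analyze confirmed genotypes, retesting conflicts from single colonies. Wrong labels weaken real interactions and can produce false ones, even when control wells and marker ratios look normal.
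6. Keep broth, PCR and final calls separately. Little is known about error rates across media, so rely on broth alone only after it has matched PCR across your genotypes.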